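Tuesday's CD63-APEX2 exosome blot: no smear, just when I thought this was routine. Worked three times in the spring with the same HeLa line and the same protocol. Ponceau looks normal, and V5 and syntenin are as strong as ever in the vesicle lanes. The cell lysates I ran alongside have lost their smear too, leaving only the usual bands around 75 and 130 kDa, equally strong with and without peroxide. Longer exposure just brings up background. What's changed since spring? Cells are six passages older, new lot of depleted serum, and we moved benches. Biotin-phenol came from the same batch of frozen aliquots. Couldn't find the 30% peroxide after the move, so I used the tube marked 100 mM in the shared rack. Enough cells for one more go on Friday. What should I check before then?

My best bet is the peroxide. Dilute stocks go off, and that 100 mM tube is of unknown age. The lysates lost their smear too, so labelling failed upstream of the vesicle prep. V5 says the fusion is still there, and the 75 and 130 kDa bands are endogenous biotinylated carboxylases, so the streptavidin detection works.

I'll get a new bottle of 30% (about 9.8 M) and make 100 mM just before use, 10 µL into 990 µL PBS. The quickest check is to add equal dilutions of old and new to Amplex Red or TMB (without its own peroxide) plus a little HRP. A strong signal from only the new one would settle it in minutes.

If I can spare a few small wells, I'll also compare old, new and no peroxide on cells: 500 µM biotin-phenol for 30 minutes at 37 °C, 1 mM peroxide for one minute, then three quencher washes. A lysate blot is enough, and fluorescent streptavidin on fixed cells needs even less material.

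If fresh peroxide doesn't rescue it, biotin-phenol is next, since the aliquots could have thawed during the move. I'll try a newly made stock, making sure it dissolves fully in warm medium. Less likely is poor heme loading with the new serum, which would leave V5 normal but the enzyme inactive. Amplex Red plus fresh peroxide on the cells separates these: activity above untransfected cells points to biotin-phenol, while none would have me try the old serum or about 5 µM hemin overnight. Six passages hardly worries me with expression unchanged.

On Friday I'll use fresh peroxide and freshly made ascorbate and Trolox, with a spring lysate as a positive control if any is left. If the small test is still blank, I'll postpone and keep the cells growing. Either way, I'll reseed some before using the rest.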